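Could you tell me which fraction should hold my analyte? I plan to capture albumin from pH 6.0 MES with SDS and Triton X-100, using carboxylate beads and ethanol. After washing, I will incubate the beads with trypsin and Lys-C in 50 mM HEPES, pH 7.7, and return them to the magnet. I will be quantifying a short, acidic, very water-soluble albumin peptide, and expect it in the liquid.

You are relying on solubility in water, so it matters whether the molecule is actually in such conditions when you separate it. During the initial capture it isn't. Although albumin is soluble and shares the beads' charge, over 90% binds even at pH 6.0, probably because concentrated ethanol aggregates the long, denatured chains.

Your final separation, however, comes after digestion in aqueous buffer. The ethanol has gone and the chains have been cut up. A small hydrophilic peptide dissolves readily there, and an acidic one at pH 7.7 is repelled by carboxylate groups. Your expectation is right, so collect the liquid, elute a second time as usual, and pool the two.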